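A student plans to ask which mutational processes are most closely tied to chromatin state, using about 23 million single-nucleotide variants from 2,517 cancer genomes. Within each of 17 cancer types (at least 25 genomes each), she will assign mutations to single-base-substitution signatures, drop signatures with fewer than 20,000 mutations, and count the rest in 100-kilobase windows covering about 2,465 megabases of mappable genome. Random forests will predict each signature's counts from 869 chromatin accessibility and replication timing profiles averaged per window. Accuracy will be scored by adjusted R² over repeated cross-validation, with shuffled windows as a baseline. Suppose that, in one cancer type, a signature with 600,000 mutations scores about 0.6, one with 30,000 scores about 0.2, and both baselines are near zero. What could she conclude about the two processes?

She could conclude that both signatures are associated with chromatin state, but not that the first process is more closely tied to it. The gap could come entirely from their different mutation counts.

There are about 24,650 windows, so the signatures average roughly 24 and 1.2 mutations per window. Random counting noise has a variance about equal to the mean, and no predictor can explain it. Suppose, for illustration, that both underlying rates vary between windows with a standard deviation of half their mean. A perfect model would then reach an R² of roughly 0.86 for the abundant signature but only 0.23 for the sparse one. A score of 0.2 could therefore reflect very tight dependence on chromatin.

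Shuffling shows what happens with no association, without revealing these ceilings. Adjusted R² does not correct for them, and the 20,000-mutation cutoff is too low to remove the problem.

She should repeatedly downsample the abundant signature to 30,000 mutations and refit. Only if it still scores clearly above 0.2 is it the more predictable from chromatin.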